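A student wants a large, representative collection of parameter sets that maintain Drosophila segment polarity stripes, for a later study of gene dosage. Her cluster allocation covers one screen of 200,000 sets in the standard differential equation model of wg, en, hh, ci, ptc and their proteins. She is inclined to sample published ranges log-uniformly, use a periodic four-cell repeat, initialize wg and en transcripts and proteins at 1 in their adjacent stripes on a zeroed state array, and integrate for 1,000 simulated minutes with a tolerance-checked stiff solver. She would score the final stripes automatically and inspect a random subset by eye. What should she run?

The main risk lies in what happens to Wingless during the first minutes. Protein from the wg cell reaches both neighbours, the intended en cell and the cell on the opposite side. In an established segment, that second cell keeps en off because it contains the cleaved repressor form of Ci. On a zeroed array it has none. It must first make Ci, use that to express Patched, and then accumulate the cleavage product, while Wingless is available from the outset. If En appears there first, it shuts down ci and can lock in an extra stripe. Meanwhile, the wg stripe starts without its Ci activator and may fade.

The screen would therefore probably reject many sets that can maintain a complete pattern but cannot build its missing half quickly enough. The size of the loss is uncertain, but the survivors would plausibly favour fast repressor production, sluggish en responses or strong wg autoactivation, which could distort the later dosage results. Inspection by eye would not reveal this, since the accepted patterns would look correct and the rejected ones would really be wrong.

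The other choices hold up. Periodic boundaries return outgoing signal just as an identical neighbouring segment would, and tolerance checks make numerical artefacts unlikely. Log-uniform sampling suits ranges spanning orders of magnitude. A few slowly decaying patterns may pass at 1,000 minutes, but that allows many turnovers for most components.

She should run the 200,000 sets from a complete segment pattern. What levels would the missing species have if they had been present all along? That depends on each set's rates and thresholds. A single value for all sets could give the wg cell far more repressor than its own parameters would sustain, creating another artificial transient. Each set should therefore supply its own background.

For every draw, she should take one cell with En and Hedgehog at zero and solve for the steady state of ci transcript, full-length Ci, Ci repressor, ptc transcript and Patched. Five equations cost little beside the full integration, and a root finder is safer than integrating because this negative feedback loop could oscillate. Those values go into the three cells outside the en stripe and stay at zero within it, where En represses ci. The wg and en stripes, sampling and scoring remain as planned. Running a small random subset from the zeroed array as well will show how strongly the start shapes her collection.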